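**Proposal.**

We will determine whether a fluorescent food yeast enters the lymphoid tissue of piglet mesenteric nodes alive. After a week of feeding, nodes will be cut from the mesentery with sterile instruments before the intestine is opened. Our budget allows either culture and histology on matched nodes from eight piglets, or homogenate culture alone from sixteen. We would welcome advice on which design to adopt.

**Review.** Spilled gut contents would be the customary objection, but collecting before the intestine is opened answers it. My concern is that recovery from a whole specimen would stand as proof of being within it. Adjacent compartments travel with a specimen, and their contents are added to its score. Cell biologists overestimate free cytosolic protein in this way when small vesicles, with cargo still sealed inside, remain in their supernatant.

These nodes will bring capsule and lymphatic vessels with them. I suspect that yeast lodged there would exaggerate entry, and sixteen animals would only make the wrong figure more precise.

I recommend the first design. In mice, bacteria lying almost wholly outside the lymphoid tissue can give hundreds to a thousand colonies per animal. That evidence is narrow, so the authors must measure the discrepancy for yeast in pigs. They should section untrimmed nodes at several depths, stain B-cell and T-cell zones with pig-reactive antibodies, and count intact yeast by compartment across entire sections. Live entry should be claimed only if yeast appear in those zones and matched nodes are culture-positive.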